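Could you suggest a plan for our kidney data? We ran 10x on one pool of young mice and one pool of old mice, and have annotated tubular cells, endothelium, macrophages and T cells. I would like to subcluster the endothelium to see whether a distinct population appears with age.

Most people would exclude mitochondrial, ribosomal, sex and dissociation genes, then recluster. However, Cmss1 and Cdk8 can rise throughout one library and mimic an aged population. Exclude both, alongside Gm42418 and Malat1.

Before subsetting, compare old against young within every cell type. Flag genes changing over twofold in the same direction everywhere. Drop unrelated hits from the variable features before PCA, preserving counts and coherent programs.

These exclusions rest on observation, so compare clusterings with and without them. Aging also acts across cell types, and only replicate libraries can firmly distinguish it from batch.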